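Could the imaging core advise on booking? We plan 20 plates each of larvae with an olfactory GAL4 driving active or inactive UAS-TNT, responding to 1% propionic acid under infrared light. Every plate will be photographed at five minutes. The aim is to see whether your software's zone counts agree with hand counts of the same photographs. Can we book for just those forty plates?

A design with two effector stocks often needs more groups, since anything one stock does independently gets mistaken for an effect on the target. Active UAS-TNT can apparently lower attraction without a driver, even when backcrossed and at a saturating dose. A claim about neurons would need driverless controls, and a dose at which they behave normally.

You, however, are comparing two counts of one image. Whatever made a larva stop where it did, the software and the person see it in the same place, so any disagreement is a real counting discrepancy, whether or not the strain affects attraction. Book the forty plates, keep both genotypes and the 1% dose, and analyse the paired differences between counts.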